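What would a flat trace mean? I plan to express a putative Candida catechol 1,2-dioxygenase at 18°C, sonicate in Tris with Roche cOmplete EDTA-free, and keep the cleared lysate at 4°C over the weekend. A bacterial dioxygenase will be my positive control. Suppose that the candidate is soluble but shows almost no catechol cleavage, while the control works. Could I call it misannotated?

Best answer: You would be trusting supposedly mild handling because a different protein survives it. Proteins vary in what they tolerate, so a sturdy control can hide the loss of a delicate target. In Western blotting, merely warming samples to 37°C can erase one very hydrophobic protein's band, probably through aggregation, while others look normal.

Your weekend in the refrigerator could be similarly selective. Crude yeast dioxygenase can lose half its activity in a day there, so you might reject a functional gene.

Separately, cOmplete EDTA-free can all but abolish that activity. The mechanism is unknown and the evidence covers one enzyme, so test yours before blaming annotation or iron. Lyse halves of a fresh pellet with and without cocktail, and assay immediately, without freezing. Then add cocktail to some inhibitor-free lysate, matching the original dose and exposure time. If activity appears on omission and falls on addition, score the gene as functional.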